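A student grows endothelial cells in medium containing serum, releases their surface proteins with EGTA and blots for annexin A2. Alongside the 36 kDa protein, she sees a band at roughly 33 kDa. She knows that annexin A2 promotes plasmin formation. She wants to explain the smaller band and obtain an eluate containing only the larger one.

**1. How does the smaller band arise?**

Proteases remove the N-terminus of the exposed protein during culture. A chymotrypsin-like activity, probably from serum, can do most of this, while plasmin cuts an estimated five residues away. Their products can merge into one band.

**2. Why would a plasmin inhibitor fail to remove it?**

The other enzyme keeps cutting, so the band may only sharpen or hardly change. Chymostatin alone likewise leaves plasmin active, and can give a slightly larger fragment plus one near 31 kDa. A surviving band therefore does not clear the inhibited enzyme of involvement.

**3. What should she do, and how will she know it worked?**

She should include both 30 µM fresh chymostatin and 0.66 µM α2-antiplasmin throughout the incubation, for up to 24 hours, and then elute. On a well-resolved blot with a C-terminal antibody, very little should remain below 36 kDa. Because the supporting evidence is qualitative and limited to one line, she should run untreated and single-inhibitor wells too, testing EGTA-stripped and unstripped cells separately.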